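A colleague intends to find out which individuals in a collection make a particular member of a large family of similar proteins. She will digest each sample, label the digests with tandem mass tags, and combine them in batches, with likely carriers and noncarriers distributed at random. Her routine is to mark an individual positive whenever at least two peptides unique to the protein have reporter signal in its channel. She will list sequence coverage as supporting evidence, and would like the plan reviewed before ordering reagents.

The two-peptide rule is standard, but here it could mark noncarriers as positive. When positives and negatives share a tandem mass tag batch, a sample lacking the protein can show nearly every peptide detected for it in that batch. Coverage therefore provides no support. Reading patchy coverage and trace signal as probable absence is a default for separately run samples only.

The essential change is to put known negatives, containing the related proteins, into every batch. Compare each individual's reporter intensities with those channels, peptide by peptide. Expect positives to be roughly nine times stronger, although the gap narrows to two or three times for weak peptides or in some batches. A single cutoff across batches would therefore be unsafe. Examine an abundant family member that everyone should have, too, so that an underloaded channel is not mistaken for a negative.

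I recommend ordering the reagents with those control channels included. She should score only clear excesses over the negatives as present, and verify representative and borderline calls by genomic sequencing or a specific antibody.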